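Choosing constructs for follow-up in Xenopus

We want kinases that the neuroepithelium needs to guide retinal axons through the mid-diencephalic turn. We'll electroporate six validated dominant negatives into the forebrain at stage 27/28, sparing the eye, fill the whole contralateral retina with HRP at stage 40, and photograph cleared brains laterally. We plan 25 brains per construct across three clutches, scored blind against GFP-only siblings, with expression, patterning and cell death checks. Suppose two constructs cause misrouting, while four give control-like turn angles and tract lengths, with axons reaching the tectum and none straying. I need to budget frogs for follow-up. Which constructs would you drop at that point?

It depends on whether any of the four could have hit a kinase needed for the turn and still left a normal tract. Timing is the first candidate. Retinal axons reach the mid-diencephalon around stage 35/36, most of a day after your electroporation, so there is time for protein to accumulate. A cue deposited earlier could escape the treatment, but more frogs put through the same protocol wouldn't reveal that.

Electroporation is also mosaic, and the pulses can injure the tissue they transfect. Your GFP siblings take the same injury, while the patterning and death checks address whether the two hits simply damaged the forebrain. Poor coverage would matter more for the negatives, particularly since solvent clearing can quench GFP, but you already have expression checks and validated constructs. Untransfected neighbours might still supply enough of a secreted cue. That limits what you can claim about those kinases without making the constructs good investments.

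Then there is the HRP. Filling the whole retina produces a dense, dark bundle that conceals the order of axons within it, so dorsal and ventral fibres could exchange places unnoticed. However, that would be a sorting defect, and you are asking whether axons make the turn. Could the same dense bundle hide fibres that fail to make it? Strays would stand out, but axons that simply stop would lie buried among those passing through. If many stalled and the rest carried on, as mosaic expression makes plausible, the successful ones would still give a normal angle, full length and tectal arrival. The visible sign would be a tract that thins after the turn.

I would drop none on those scores, because you risk discarding a real hit. On the same blinded photographs, divide the tract's greatest width beyond the turn by its width at the turn, and compare with GFP siblings. Width only approximates axon number, so check that a low ratio reflects narrowing beyond the turn rather than spreading at it. Budget for the two misrouting constructs plus any that thin the tract, and only then drop the rest.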